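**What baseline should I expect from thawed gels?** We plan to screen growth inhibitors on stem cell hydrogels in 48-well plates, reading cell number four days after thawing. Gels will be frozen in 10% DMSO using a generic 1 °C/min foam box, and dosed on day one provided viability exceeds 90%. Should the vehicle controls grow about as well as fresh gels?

**Best answer**

You are forecasting what cells will do from how they stain. A stain confirms one condition for a response and leaves the rest untested, so it tends to predict more than you get. In certain mutant mice, liver cells stain for the enzyme that makes carbon tetrachloride harmful, yet no detectable injury follows a dose, possibly because they activate too little.

Your stain shows intact membranes, and the response you need is division. Controls could clear 90% and hardly grow, making real inhibitors look inactive.

Whether yours will cannot be read off the box. Products with that rating vary roughly threefold in cooling time, and fast cooling probably underlies the flat growth, poor secretion and late deaths that next-day viability misses.

Run a temperature logger in a dummy vial, with your intended load, about four times. You want around 30 minutes from −10 to −40 °C, so switch boxes or insulate if it is much faster. Before screening, compare thawed and unfrozen gels at 24 and 96 hours for death, secretion and growth. Count total cells as density times volume, since a shrinking gel raises density without any division.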